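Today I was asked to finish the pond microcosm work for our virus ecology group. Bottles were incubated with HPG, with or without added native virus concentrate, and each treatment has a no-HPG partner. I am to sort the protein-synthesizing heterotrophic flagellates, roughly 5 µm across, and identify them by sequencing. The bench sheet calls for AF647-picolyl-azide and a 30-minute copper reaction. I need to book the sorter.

The booking depends on how long labeling takes, so I should ask whether my targets will be hard to see. If I were collecting the viruses themselves, they would be. Each virion carries so few tags that brief labeling can leave it down among the instrument noise. I would then allow six hours in argon-purged cocktail with the dye cut to 0.1 µM.

But what goes into my collection tube is a 5 µm flagellate. That is a whole cell with vastly more protein than a capsid, and cells generally become bright enough in half an hour. The viruses are only a treatment here, so the bench sheet stands.

I will mix fresh cocktail, react all samples and their no-HPG partners for 30 minutes, wash, and counterstain the DNA. Scatter and the DNA stain will locate the flagellates. The partners will set my AF647 cutoff and show whether chlorophyll from algae or ingested prey spills into that channel. I will inspect a few sorted cells under the microscope before extracting DNA. I can book the sorter for the same morning.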